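A cellulose analyst naturally assumes that an hour in strong sulfuric acid prepares any powder for breakdown into sugars. Some coarse, clumped grades remain partly undissolved, probably because acid enters them slowly, and their glucose reads low.

An embryologist staining RNA in tadpole tails meets a similar obstacle. The notochord, a poorly permeable rod, stains well when freshly cut but weakly once healing seals it, so expression seems to fall. In both cases, a method proven on accessible material undercounts whatever its reagents cannot reach.

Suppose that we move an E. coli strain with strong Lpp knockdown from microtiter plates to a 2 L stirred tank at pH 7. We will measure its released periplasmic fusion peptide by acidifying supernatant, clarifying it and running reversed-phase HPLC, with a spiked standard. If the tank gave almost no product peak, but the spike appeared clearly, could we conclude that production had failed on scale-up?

Here too an extraction is being carried over to material that may be harder to open. Plate samples correspond to the fine powder or cut tail, and tank samples to the clumped powder or healed tail. These cells shed outer membrane vesicles, which probably shelter the peptide from acid. The spike, being free, cannot test that. We might therefore abandon a productive process.

No such conclusion is justified, because HPLC can miss nearly all the peptide under these conditions. Longer treatment helps with cellulose and tails, but is not an established remedy here. Instead, heat untreated supernatant in SDS sample buffer and run several dilutions on a Tricine gel beside purified standards. Stain with Coomassie and measure the intact band within the linear range. Adopt HPLC only if it matches the gel on early, middle and late tank samples.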